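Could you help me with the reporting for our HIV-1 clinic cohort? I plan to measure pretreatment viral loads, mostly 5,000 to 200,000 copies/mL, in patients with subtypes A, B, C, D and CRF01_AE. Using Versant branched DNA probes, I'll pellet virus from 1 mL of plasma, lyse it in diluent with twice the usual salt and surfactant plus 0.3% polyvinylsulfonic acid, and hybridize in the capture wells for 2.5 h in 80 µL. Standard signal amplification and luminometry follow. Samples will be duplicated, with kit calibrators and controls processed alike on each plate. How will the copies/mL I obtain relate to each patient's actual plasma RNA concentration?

Branched DNA amplifies the signal from captured RNA without copying the target, so light output rises roughly in proportion to the RNA in the pellet. Your expected loads lie comfortably inside the standard assay's range of about 75 to 500,000 copies/mL. The higher salt, polyanion and small volume speed hybridization to compensate for the shorter incubation. Capture need not be complete, because calibrators processed alike account for losses they share with the samples.

With this cohort, the natural question is whether the altered conditions could favour some subtypes. For that to matter, mismatches would have to prevent a substantial share of the probes from binding in one subtype. Versant uses dozens of probes spread across the relatively conserved pol gene, designed to cover group M, which includes all five of your subtypes. Each RNA is held and labelled at many sites, so a few poorly matched probes cost little signal. Higher salt also stabilizes imperfect duplexes, and scattered mismatches generally affect how well a probe stays bound more than how quickly it finds its target. Even a 20% signal loss would be only about 0.1 log10, against a 1.6 log10 spread across your cohort. I would not expect a subtype bias large enough to affect your reporting.

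For each plate that passes its controls, report the mean of acceptable duplicates in copies/mL and log10 copies/mL, and describe the modified hybridization in your methods. Dilute and repeat any sample above the top of the range, and avoid interpreting differences below about 0.5 log10 between a patient's visits.

Your values should track actual plasma RNA concentrations approximately one to one across A, B, C, D and CRF01_AE, typically within roughly twofold, with no subtype correction. A reading of 50,000 copies/mL thus indicates roughly 25,000 to 100,000.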